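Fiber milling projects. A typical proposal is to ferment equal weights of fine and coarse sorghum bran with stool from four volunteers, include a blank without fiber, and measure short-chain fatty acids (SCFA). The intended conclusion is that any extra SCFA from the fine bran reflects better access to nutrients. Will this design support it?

Not by itself. Inedible glass beads modestly raise SCFA in human stool cultures (24 hours, minimal medium, 5% glucose), and finer beads raise it more. Results differ between labs, so check ours.

1. Culture each donor with size-matched fine beads, coarse beads and none, to test size without food.
2. Use the bran's mass and 250 mg/mL, because glass can offer less surface.
3. Give all these cultures equal glucose, so that only the particles vary.
4. If fine beats coarse at equal mass, don't credit access alone.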